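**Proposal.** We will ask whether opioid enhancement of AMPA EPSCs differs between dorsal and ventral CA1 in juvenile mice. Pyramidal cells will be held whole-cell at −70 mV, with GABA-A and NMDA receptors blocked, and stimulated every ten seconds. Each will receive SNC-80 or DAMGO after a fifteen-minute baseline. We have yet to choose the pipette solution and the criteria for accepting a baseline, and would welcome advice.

**Review.** Your effects will be expressed relative to a baseline taken while the instrument alters the cytoplasm. If an internal inhibitor escapes during that time, the reference value rises, using up the increase that you hoped to measure. Polyamines are such inhibitors of calcium-permeable AMPA receptors, and δ agonists, like tianeptine, probably enhance EPSCs by weakening their block, without needing disinhibition. After washout, two quite different regions might seem equally insensitive.

Specify a caesium gluconate internal with ATP, GTP and 100 µM spermine, the negative holding potential notwithstanding. Begin acquisition at break-in, and count a baseline as stable when its mean at 10–15 minutes is close to that of the first 30 seconds. The literature is mixed, so measure washout and drug responses in each region, interleaving some spermine-free cells.

DAMGO needs more caution. Its spermine dependence is untested, and some µ agonists merely disinhibit even in intact cells. For that arm, add field recordings with and without GABA-A blockade, and see whether any enhancement survives the blocker.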